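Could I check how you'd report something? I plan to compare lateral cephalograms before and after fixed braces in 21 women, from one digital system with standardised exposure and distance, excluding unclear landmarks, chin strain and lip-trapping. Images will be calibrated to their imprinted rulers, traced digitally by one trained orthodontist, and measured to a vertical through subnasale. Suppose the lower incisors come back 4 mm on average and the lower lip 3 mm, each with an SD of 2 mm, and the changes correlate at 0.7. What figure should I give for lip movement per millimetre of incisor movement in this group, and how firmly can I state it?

Each change is a difference between two calibrated distances from the subnasale line, so any shift in that landmark enters both the lip and incisor measurements. Could that create your correlation? If it varies by roughly 0.5 mm, it contributes 0.25 mm² to variances of 4 mm², and removing it would only take 0.70 to about 0.68. That changes nothing important.

Movement per millimetre is the regression slope, which is the correlation times the ratio of the SDs: 0.7 × 2/2 = 0.7. With 21 women, its standard error is √(0.51/19), or about 0.16. Dividing the means gives 0.75, which agrees well, though that describes the overall ratio.

I'd report 0.7 mm of lower lip retraction per millimetre of incisor retraction (95% CI about 0.36 to 1.04, p < 0.001). You can state the association firmly for this group, and its size as approximate. It accounts for about half the variance in lip change, with individual women scattering around the line with an SD of about 1.5 mm.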